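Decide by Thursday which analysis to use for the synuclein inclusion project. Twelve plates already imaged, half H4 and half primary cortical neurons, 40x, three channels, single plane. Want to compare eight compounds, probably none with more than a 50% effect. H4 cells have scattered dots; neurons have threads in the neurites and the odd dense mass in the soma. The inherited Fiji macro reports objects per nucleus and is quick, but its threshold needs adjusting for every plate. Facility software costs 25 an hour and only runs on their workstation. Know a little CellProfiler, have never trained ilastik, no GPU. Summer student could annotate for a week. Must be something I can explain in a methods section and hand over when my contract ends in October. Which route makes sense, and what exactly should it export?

I'd use CellProfiler, with one pipeline per cell type. It's free, needs no GPU and is easy to hand over.

Correct illumination, then enhance speckles for H4 and neurite-like features for threads, detecting somatic masses separately. Set thresholds by one rule based on each plate's negative controls.

Make the primary readout inclusion area divided by cell area (or nuclei, without a cell marker), since fragmented threads make counts unreliable and a somatic mass that shrinks by half still counts as one object. Also export integrated intensity, each mass's mean intensity relative to the remaining cytoplasm, H4 puncta per cell, thread length, percentage of somata with masses, nuclear counts for toxicity, plate and well IDs, and overlays. Summarize per well, normalize to same-plate vehicle and treat independent cultures as replicates.

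Have the student annotate about 40 fields blind for validation. Before Thursday, try one plate of each, adding ilastik (also fine without a GPU) only if threads segment poorly.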